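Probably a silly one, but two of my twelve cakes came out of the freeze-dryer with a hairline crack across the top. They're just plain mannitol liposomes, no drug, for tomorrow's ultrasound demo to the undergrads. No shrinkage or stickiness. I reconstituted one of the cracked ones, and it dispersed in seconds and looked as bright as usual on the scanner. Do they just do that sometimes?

Yes, they do, and yours sound fine. Hairline cracks come from stress that builds up as the cake freezes and dries. Each vial nucleates ice at a slightly different moment, so it's normal for a couple to crack while their neighbours don't.

The signs of a bad run are a shrunken or sticky cake, slow reconstitution or a weak echo, and you've checked all of those. I'd happily use the other cracked one.

Keep the remaining vials tightly sealed in the fridge overnight, and let them reach room temperature before opening so that moisture doesn't condense on the cakes. Reconstitute each just before you need it, since the brightness fades as the trapped gas escapes.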